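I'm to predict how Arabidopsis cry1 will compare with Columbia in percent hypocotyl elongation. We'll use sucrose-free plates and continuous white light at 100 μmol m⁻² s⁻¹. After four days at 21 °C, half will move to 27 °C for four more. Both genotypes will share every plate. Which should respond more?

Plate differences would be the obvious concern, but sharing plates takes care of them.

I am really being asked to predict a regulator's effect from its reputation. Where several signals converge on growth, that reputation belongs to particular conditions, and the effect may shrink or change sign in others. CRY1 inhibits the growth promoter PIF4, so I'm tempted to back the mutant. That would overestimate it here, and I might discard good seed when it disappointed.

The direction has to be looked up for intensity, schedule and day length together. Without long nights, cry1 wins in seedlings warmed from germination at 100, where wild type barely responds. At about 10, or after our four cool days, wild type responds strongly and cry1 less. Nobody knows why, and the evidence rests on one allele.

I'll predict roughly 270% for wild type and 110% for cry1. I'll measure 30 seedlings per group in three biological replicates, and report absolute lengths too, since a tall baseline lowers the percentage.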